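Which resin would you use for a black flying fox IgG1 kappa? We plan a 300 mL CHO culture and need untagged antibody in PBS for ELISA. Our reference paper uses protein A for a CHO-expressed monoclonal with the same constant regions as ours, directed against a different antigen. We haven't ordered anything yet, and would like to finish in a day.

Best answer: Copying a bat purification can go wrong when the source describes a mixture and you have only one of its components. Flying fox serum favours protein G, perhaps because of its blend of subclasses, and that can put people off protein A for a recombinant IgG1 that binds both.

There is no mixture behind your reference, however. It describes a single antibody with your Fc, and so with the same resin contact residues. You can follow it as you would any established method.

Load the clarified supernatant onto protein A and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise promptly, and exchange into PBS.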